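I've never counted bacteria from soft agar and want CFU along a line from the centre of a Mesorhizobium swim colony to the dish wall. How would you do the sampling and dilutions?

I'd take equal plugs at marked distances, disperse them in buffer and spot tenfold dilutions. Soft agar breaks up easily, so no melting is needed.

1. Mark the dish base every 5 mm from centre to wall, and photograph it to record the visible edge.
2. Work from the wall inward, using a fresh sterile straw or cut tip about 3 mm wide each time. Take the full depth, since cells are unevenly distributed vertically. If plugs won't hold together, draw up 50 µl with a wide-bore tip.
3. Expel each into a preweighed tube containing 950 µl of saline, then reweigh, taking 1 mg as 1 µl.
4. Pipette up and down and vortex for 30 to 60 seconds, until no lumps remain. Adding 0.01% Tween 20 can help with sticky cells.
5. Dilute 20 µl into 180 µl through six steps, changing tips. Spot 10 µl of each in triplicate on dry TY agar, which gives less slime than mannitol media. Beyond the halo, keep the full series and also spread 100 µl undiluted. Cells can swim ahead unseen, and nearby clear agar can hold roughly 10⁷ CFU/ml in Bradyrhizobium. Mesorhizobium may differ, so run one pilot line before dropping dilutions.
6. Incubate at 28 °C and check daily from day three, counting spots with 3 to 30 colonies before they merge.

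CFU per ml of agar is the mean count divided by the volume plated in ml, multiplied by the dilution factor, including the initial roughly twentyfold step. Use three separate plates, plus an uninoculated one as the blank, and report zeros as below detection.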